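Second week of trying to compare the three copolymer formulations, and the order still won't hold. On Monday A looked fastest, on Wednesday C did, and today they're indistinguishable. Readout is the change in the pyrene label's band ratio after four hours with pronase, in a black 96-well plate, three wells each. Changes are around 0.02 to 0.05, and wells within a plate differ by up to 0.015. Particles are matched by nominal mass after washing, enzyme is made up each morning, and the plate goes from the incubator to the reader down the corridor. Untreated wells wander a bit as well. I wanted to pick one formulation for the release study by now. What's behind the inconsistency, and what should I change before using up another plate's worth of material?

Most likely, the assay cannot yet resolve your formulations. Wells differ by up to 0.015 on changes of only 0.02 to 0.05, so modest differences will reshuffle by chance with three wells each. The three may really be similar. I would make these changes, in order:

1. Control the reading temperature. Pyrene's ratio is temperature sensitive, and plates cool unevenly in transit, which could explain the wandering controls. Incubate in the reader at 37 °C, or let the plate equilibrate fully to the same temperature before every reading. Seal it, use 200 µL per well and fill the outer wells with buffer.
2. Check the optics. The bands are only about 10 nm apart, and many readers blur them together. Use the narrowest emission bandwidth, more flashes and fixed gain. If you cannot get below about 5 nm, use a cuvette fluorimeter.
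3. Take a time course. In end-labelled poly(ester amide) particles, III/I can rise and then partly fall during digestion, so at four hours a fast sample past its peak can match a slow one still rising. Your copolymers and pronase may behave differently, so read each well before adding enzyme and every 15 minutes until the ratio settles, overnight if needed, subtracting matched untreated wells. If the curves have clear peaks, compare rates by time to the peak.
4. Measure particle concentration. Washing losses vary, so dry and weigh an aliquot, or dissolve one and compare its pyrene absorbance with that of its parent polymer.
5. Freeze single-use aliquots of one pronase stock, and include calcium in a compatible buffer such as Tris, to reduce daily variation.

Before another full plate, put one untreated formulation in six wells. Read it five times without moving it, then again after the usual incubation and walk. Scatter between immediate rereads points to the optics, while a shift after the walk points to temperature or evaporation. Aim for a standard deviation of about 0.003 or less.

For the actual choice, I would rank them by loss of DLS count rate or soluble products by HPLC on three separate days, because equal degradation need not give equal ratio changes in different copolymers. If they still overlap, choose on drug loading, stability and ease of preparation, and start the release study.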